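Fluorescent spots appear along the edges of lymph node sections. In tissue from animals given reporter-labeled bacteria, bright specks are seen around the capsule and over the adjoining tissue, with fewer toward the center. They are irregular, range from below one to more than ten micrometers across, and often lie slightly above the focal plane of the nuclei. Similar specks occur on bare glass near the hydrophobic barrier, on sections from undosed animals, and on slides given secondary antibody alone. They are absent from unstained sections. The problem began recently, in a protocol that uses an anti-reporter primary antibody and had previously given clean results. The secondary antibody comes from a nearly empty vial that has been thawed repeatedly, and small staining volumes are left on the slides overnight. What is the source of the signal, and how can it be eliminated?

The specks are almost certainly aggregated secondary antibody, since they appear on bare glass and without primary, but not on unstained sections. Repeated thawing promotes clumping, and overnight evaporation deposits antibody at the edges.

Replace the vial and store single-use aliquots. Spin the antibody at about 15,000 × g for 10 minutes at 4°C and use only the upper portion. Apply enough to cover the tissue generously, keep slides in a sealed humid chamber, and limit the secondary to one hour at room temperature. Wash three times for five minutes in PBS with 0.05% Tween 20.

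To confirm, compare old and new secondary on undosed sections, including a known positive section alongside. If specks persist, filter the blocking and wash buffers at 0.22 µm and let the barrier dry fully before staining.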